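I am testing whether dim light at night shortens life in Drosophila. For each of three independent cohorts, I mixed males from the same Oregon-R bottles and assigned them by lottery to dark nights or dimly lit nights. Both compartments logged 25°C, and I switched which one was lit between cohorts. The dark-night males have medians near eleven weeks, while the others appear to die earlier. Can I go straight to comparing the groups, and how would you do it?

Fly lifespans can reflect a stock's hidden infections as well as its genes. When groups come from separately kept stocks, Nora virus in one can create a false difference, so screening comes first. Your males came from the same bottles and were allocated by lottery, which removes that source of bias. Go ahead with the comparison. Plot survival, calculate each group's median in each cohort, and run an ANOVA with lighting as the treatment and cohort as a block. Report the lighting effect for this strain with its confidence interval.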